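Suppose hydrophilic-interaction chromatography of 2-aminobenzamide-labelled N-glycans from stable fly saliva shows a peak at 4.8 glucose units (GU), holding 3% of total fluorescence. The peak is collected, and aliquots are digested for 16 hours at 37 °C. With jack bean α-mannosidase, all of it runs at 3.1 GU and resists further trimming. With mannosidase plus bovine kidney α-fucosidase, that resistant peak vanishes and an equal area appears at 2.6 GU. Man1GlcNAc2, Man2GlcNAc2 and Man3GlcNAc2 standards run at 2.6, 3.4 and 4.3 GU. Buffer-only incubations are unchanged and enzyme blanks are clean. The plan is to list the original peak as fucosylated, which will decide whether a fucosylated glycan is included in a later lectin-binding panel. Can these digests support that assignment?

The sizes fit together well. Your original peak runs 0.5 GU above Man3GlcNAc2, and the mannosidase product runs 0.5 GU above Man1GlcNAc2. The 1.7 GU loss matches the removal of two mannoses in your standards, leaving a small substituent whose contribution suits a core fucose.

Could the 3.1 GU peak simply be an incomplete digest? Jack bean mannosidase can be slow to remove the last α-linked mannose, but that would leave Man2GlcNAc2 at 3.4 GU. Your product runs earlier, resists further trimming and reaches 2.6 GU only when fucosidase is present.

A sixteen-hour digest of a minor peak also gives a trace contaminating enzyme time to act, and hexosaminidase in the kidney preparation is the relevant candidate. However, a glycan with a GlcNAc-capped arm would keep both that GlcNAc and its underlying mannose after mannosidase alone. It would therefore run above 3.4 GU, which excludes it. Any other explanation needs an unusual small group on the trimmed core, with a fucose-like shift, together with a side activity that removes it completely. Nothing in these results calls for that coincidence.

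Insects can carry core α1,3-fucose, which bovine kidney fucosidase removes poorly, but that would cause a failure to digest, whereas your peak converts completely. The lack of a fucosidase-only digest is not a gap either, since your two digests differ only by that enzyme. The peak's 3% abundance does not weaken the reasoning, because you collected it first, so larger peaks elsewhere cannot supply the product. Equal areas tie the 2.6 GU product to its precursor, while the buffer controls and enzyme blanks exclude spontaneous breakdown and fluorescent material from the enzymes.

These digests support the assignment, most plausibly as core-monofucosylated Man3GlcNAc2. List the peak as fucosylated and include a fucosylated glycan in the lectin panel as planned.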